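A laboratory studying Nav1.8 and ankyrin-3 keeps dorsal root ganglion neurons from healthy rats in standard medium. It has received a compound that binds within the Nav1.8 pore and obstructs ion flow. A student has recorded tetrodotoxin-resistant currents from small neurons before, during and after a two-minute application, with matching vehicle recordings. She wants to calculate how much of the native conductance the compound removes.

Start with the source of the current. If N surface channels each have conductance γ and peak open probability p, then G = Nγp, and the current is I = G(V − Vrev).

A treatment that separates Nav1.8 from ankyrin-3 is thought to act on N, by exposing channels to removal from the membrane. That loss becomes measurable in sensitized or injured neurons, so testing such a treatment in healthy cultures requires cAMP stimulation just before recording.

This compound, however, plugs the pore. If it occupies a fraction f of the channels, then

Gdrug = N(1 − f)γp,

and therefore

f = 1 − Gdrug/Gbaseline.

N cancels. Block does not require extra channels to have reached the surface, so the resting recordings answer the question and no sensitization is needed.

Calculate each conductance as peak current density divided by (V − Vrev), using the same voltage protocol throughout. Find f for each cell, correct for rundown using the vehicle recordings, and check recovery on washout. Report mean inhibition with its confidence interval, the concentration and the holding potential.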